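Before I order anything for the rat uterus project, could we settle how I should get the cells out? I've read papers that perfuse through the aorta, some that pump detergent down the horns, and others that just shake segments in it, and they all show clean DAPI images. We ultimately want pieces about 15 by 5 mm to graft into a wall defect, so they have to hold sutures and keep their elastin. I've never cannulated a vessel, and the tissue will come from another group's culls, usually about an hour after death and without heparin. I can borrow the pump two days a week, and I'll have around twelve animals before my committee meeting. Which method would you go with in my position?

I'd shake opened segments in detergent. Aortic perfusion is worthwhile when you need a whole organ with its vascular tree, but your patches don't, and learning cannulation on clotted, unheparinized tissue could use up most of your twelve animals. Pumping down the horns ties you to the borrowed pump and risks stretching the wall, so I'd only choose it for tubular grafts.

The hour after death is fine for immersion. Collect into cold PBS, trim the fat, slit each horn along the mesometrial border, and cut pieces about 20 mm long at full width to allow for shrinkage. Expect two to four per animal. Notch a corner so you can identify the luminal side, and keep a native piece from each rat, since age and estrous stage change the wall considerably.

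As a starting protocol, shake at about 100 rpm at room temperature, with 15 to 20 mL per piece. Use water for 2 hours, 0.1% SDS overnight, a rinse, and 1% Triton X-100 for an hour. Wash in PBS for a day, treat with DNase I at 50 to 100 U/mL with magnesium and calcium for 3 hours at 37°C, and wash for two more days, since residual SDS is toxic. Finish with 0.1% peracetic acid for an hour and sterile rinses. Avoid trypsin, which can damage elastic fibers and weaken the wall.

Spend the first three animals comparing that with 2% deoxycholate in place of SDS, splitting each uterus between them. If neither clears the myometrium, try 0.5% SDS. Use six more to confirm the winner, leaving three spare.

Clean DAPI images won't settle the choice. Measure DNA, aiming for under 50 ng per mg dry weight, stain elastin with Verhoeff-Van Gieson, and compare suture retention with native tissue. A 6-0 suture placed 2 mm from the edge, pulling on a cup you slowly fill with water, is enough for that.

So order the three detergents, DNase, peracetic acid, a PicoGreen kit and the elastin stain.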